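Antithrombin grips only some of the sites where the cell-surface sugar heparan sulfate carries a 3-O-sulfate. I've been reading how deleting one sulfating enzyme can therefore abolish its binding while most of that modification survives. Anyone using it as a general stain would declare the modification gone.

Something similar affects zebrafish egg sugars. An enzyme used to reveal terminal galactose by clipping it off fails when that galactose sits on another galactose, so these chains go uncounted. Each reagent sees a narrower class than its user supposes.

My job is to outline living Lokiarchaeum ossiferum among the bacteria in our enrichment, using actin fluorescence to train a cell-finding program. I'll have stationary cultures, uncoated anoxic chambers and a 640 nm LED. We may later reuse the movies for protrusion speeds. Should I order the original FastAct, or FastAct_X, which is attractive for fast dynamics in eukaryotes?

I could easily read "actin probe" too broadly as well. Asgard actin is my unusual sugar chain, and success on eukaryotic filaments doesn't show that a probe will see it. If it doesn't, my program will discard archaea along with the dark bacteria.

The sugar cases can't tell me which bottle to buy. That takes knowledge of this species, in which FastAct_X and SiR-actin give hardly any signal, probably through low affinity, while original FastAct shows bodies and moving protrusions.

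So I'll order SPY650-FastAct with no X, add it at 1:1,000, and allow at least three hours before collecting outlines. I must also drop the idea of reusing those movies for native speeds, since stained protrusions grow about half as fast, by a rough estimate. For speeds I'll film an unstained aliquot in phase contrast.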